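Yeast geneticists tend to assume that an hour at 37°C disables a temperature-sensitive protein and leaves normal cells unaffected. But warming can itself suppress the granules that starved cells form, possibly through chaperones. A defective mutant then looks no worse than its warmed control.

Likewise, removing an anchor from a fluorescent force sensor should give a slack reference, yet it can read as more stretched than the original, perhaps through unintended attachments. Both controls imitate the effect they were meant to reveal.

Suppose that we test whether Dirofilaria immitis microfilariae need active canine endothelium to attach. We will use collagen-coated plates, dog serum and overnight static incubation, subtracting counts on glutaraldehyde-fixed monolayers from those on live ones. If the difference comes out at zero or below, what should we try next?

Examine the baseline, since a drastically treated control can supply enough signal to cancel a real difference. Our equivalent of warming or anchor removal is fixation, and it could lead us to dismiss an active contribution. Aldehydes can boost Brugia adherence to human endothelium at least tenfold, though labs disagree, and for Dirofilaria this is only a suspicion. A heat shift can be shortened, but gentler fixation is not known to help, so change the method.

1. Find the lowest sodium azide dose that inactivates unfixed cells without loss of coverage.
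2. Treat for two hours at 37°C and wash five times.
3. Run live, azide, fixed and cell-free wells in matched serum.
4. Verify inactivity, coverage and worm motility at both ends of the incubation.
5. Read an excess confined to fixed wells as surface modification, and assess activity by comparing azide with live wells.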